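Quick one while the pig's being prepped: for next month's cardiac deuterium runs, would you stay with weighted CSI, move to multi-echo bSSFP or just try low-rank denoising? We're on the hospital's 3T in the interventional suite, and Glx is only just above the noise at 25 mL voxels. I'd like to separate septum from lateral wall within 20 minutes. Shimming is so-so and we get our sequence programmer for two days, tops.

I'd stay with weighted CSI and try low-rank denoising offline. Two days is too little to build and validate multi-echo bSSFP, and with a mediocre shim and the short T2 of Glx, the gain is uncertain. It's only worth trying if someone has a working version for your scanner.

Keep roughly 25 mL voxels and use the full 20 minutes at the labelling plateau. Start with a TR of 250 to 300 ms, a flip angle near 75 degrees at the heart and the shortest acquisition delay. Shift the grid afterwards to centre voxels on the septum and lateral wall. Check the point spread function, because weighting makes a nominal 3 cm voxel considerably wider.

Coil placement may buy you the most, since an anterior loop sees the lateral wall poorly. If there's time today, compare natural abundance water maps with the coil moved further left. Spend the programmer's days on raw data export with ECG timestamps, so you can test retrospective gating.

Before next month, check whether deuterium noise on a phantom drops with nonessential equipment unplugged, then with facilities isolating the room lighting at its breaker, since switched-off lights can leave noisy drivers powered. Your room may be fine, so keep only changes that repeatably help and leave monitoring and safety systems working.

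Denoising can make the two walls look artificially alike, so check that a simulated regional difference survives it at your noise level, and report the original fits too. If Glx is still marginal, fit just a few anatomical compartments (both walls, blood pool and surrounding tissue) with a SLIM-type reconstruction.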